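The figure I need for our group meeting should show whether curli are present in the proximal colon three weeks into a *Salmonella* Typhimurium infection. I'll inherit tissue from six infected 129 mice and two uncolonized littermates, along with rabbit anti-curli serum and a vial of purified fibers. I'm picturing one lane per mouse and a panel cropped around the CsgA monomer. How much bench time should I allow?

I need about a week, mostly for extraction. The quick route would be one formic acid treatment, which is enough to see subunits from my purified fibers. With infected mouse colon, though, it leaves anti-curli signal sitting in the well. My cropped panel could then show a convincing standard beside apparently negative mice that actually contain curli.

I'll boil 50 mg of each ground colon in SDS sample buffer, spin it down and rinse the pellet twice in water. Next come three passes of the slow part: 500 µL of 90% formic acid in the hood, an hour's freezing at −80°C, and 24 hours in the acid-compatible freeze-dryer. The final residue goes into 50 µL of sample buffer, and I'll load 20 µL of the cleared extract without heating.

The stacking gel stays on for transfer. Signal only in a well would be inconclusive, and identically treated littermate tissue will help me judge background. Not every infected animal gives bands even this way, so my legend will say "CsgA not detected" for those lanes. I'll present the membrane at full height.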